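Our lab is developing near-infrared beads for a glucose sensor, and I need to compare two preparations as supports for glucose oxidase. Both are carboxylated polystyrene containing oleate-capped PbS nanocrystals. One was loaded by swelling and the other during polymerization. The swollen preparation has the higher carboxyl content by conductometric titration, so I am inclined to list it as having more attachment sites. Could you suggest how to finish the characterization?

Please hold off on that ranking, because it could be backward. Oleate-capped dots can crowd the bead surface, where they are thought to block carboxyls while bringing extra groups that only protons can access. With cadmium-based dots, a working expectation is that swelling leaves about a third of the original capacity and polymerization about two-thirds. The evidence is limited, and dot dose may explain part of that difference, so your PbS beads need a direct test.

First, prepare replicate samples of roughly 5 mg from both loaded preparations. These decide the question. Their dot-free counterparts, a solvent-only swelling control and samples without EDC will help you interpret any loss.

Second, attach a cleavable reporter by the chemistry you will use for the enzyme. Allow one hour in pH 5 MES with excess EDC/sulfo-NHS, followed by a night in pH 8 phosphate with the pyridyl disulfide amine N-APPA. Increase the reporter in parallel tubes to make sure it is not limiting.

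Third, rinse away unreacted reporter and incubate with about 4 mM TCEP for 45 minutes to free 2-thiopyridone. Sediment the beads, wash them twice, and collect all the liquid from the cleavage and these washes together. It must be free of particles, because polystyrene beads scatter and PbS absorbs strongly.

Fourth, record absorbance at 343 nm and subtract the blank to obtain A. Sites in nmol/mg equal 10⁶AV/(εlm), where V is the collected volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is the cuvette path in cm and m is the bead mass in mg.

Rank the preparations on that result. If you can, add electron microscopy to see whether the nanocrystals are at the surface. Glucose oxidase is much bulkier than the reporter, so regard each value as an upper bound and find the best enzyme input separately.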